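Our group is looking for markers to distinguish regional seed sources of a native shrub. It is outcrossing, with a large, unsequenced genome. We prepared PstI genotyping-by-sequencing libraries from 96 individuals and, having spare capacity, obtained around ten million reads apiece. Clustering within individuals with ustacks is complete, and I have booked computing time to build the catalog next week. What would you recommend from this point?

Ten million reads apiece is the figure that catches my eye. With deep libraries, cstacks may return fewer shared tags as reads are added, sometimes losing the majority without any error message. Accumulated sequencing errors might make those loci look repetitive, although that explanation is unproven.

Spend your booking on another round of ustacks. Give each consensus a unique header identifying its shrub, and gather them all in an artificial FASTQ with fixed high quality scores. Use `-m 1`, as each entry represents a complete locus, and start with `-M 2 -N 4`. Accept clusters drawing on at least 48 different shrubs.

Next, blastn those tags against one another and reduce each group that is at least 98% identical to one sequence. Otherwise, reads from alternative alleles can align separately and their SNP disappears. Map with Bowtie 2 and genotype with GATK, asking for roughly eight reads per call.

This has had little testing on current software, so build a comparable cstacks catalog too, and confirm that you recover almost all its shared tags.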